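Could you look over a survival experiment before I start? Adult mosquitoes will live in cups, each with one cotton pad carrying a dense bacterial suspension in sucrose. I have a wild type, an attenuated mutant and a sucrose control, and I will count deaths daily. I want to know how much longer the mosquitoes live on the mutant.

Add a separate sterile water feeder to each cup, controls included, for the whole experiment. Otherwise deaths reflect water restriction as well as infection, which the control misses because its sucrose is a clean drink. The distortion can be unequal: water may add days with a wild type but over a week with a mutant, so withholding it can hide much of the attenuation.

Evidence for those sizes is limited, so keep matched cups without water for every treatment. Calculate median survival with water minus median survival without, and report both conditions.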